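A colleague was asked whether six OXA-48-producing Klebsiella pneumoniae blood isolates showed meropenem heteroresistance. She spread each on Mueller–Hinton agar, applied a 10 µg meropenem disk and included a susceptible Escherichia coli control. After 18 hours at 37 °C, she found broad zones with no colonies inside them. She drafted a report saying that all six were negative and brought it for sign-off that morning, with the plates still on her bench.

The report should wait, because these six isolates are undetermined. In OXA-48-like producers, the cells that survive near a meropenem disk can be slow to form visible colonies. A zone that is broad and spotless at 18 hours may contain colonies by 40.

She should first record the diameters and colony counts and photograph each plate. Only these standard-time diameters may be used for susceptibility categories. Then comes the step that matters most: the same plates go straight back to 37 °C until they have had 40 hours in total. She should compare each with its photograph, since a few small newcomers are easy to overlook.

The control must go back with them. If its zone stays clear, drug decay alone is an unlikely explanation for late colonies. If it does not, the run must be repeated.

Any repeat should, if possible, include a disk of 10 µg meropenem plus 5 µg avibactam, held equally long. Colonies around meropenem alone suggest dependence on an avibactam-sensitive enzyme. She should judge this by colonies, because the diameters may barely differ. The check does not apply to metallo-beta-lactamases.

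An isolate is positive if discrete colonies of the same species appear at either reading, and screen-negative only if its zone is clear at 40 hours. One with no zone would be reported as resistant. The report should give the incubation time and when colonies appeared, with carbapenemase status listed separately.

Even a 40-hour negative can miss cells rarer than about one in 100,000, and it does not show that treatment will work. The evidence for this duration is limited, and local destruction of meropenem by the enzyme may contribute to late growth. For a firm answer, she should compare the colonies' minimum inhibitory concentrations with the parent's and perform population analysis profiling promptly, as resistance can fade on drug-free medium.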